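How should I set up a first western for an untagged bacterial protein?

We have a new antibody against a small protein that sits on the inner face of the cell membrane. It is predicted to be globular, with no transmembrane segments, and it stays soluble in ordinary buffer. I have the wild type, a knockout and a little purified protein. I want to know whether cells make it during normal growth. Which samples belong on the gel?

Put every sample on the gel twice, once unheated and once boiled. People usually reserve this precaution for proteins that cross the membrane several times, but heating in SDS can also wipe out the band of a globular, membrane-associated protein that needs no detergent. With boiled lanes alone, you could underestimate expression or miss it entirely. A normal loading control gives no warning, since that protein may tolerate heat.

1. Sonicate the wild type and knockout on ice with protease inhibitors. The unheated samples will have no boiling step to open cells or stop proteolysis.
2. Mix each extract with reducing Laemmli buffer, then divide it. Do likewise with the purified protein.
3. Let one portion stand at room temperature for 10–15 minutes, and give the other 5 minutes at 95 °C. If lanes allow, add a third held at 37 °C for 10 minutes. These are customary settings that have not been optimized.
4. Load equal amounts on one gel without delay, then transfer and probe.
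5. Identify your band by its absence from the matching knockout lane. Position alone is unreliable because unheated proteins can run at unexpected sizes.
6. Continue with the treatment that gives the strongest specific signal. If boiling does just as well, keep boiling. If the band appears only without heat, the boiled lane is a false negative.

Should both preparations be blank, probe an unboiled membrane fraction and find your detection limit by adding known amounts of purified protein to unboiled extract. Describe a continuing blank as "not detected," since it does not prove that expression is absent. Overexpressing a tagged version may give you a band, but it cannot answer your question about native production.

The evidence for heat loss in proteins like yours is limited, and aggregation is only a plausible explanation. The paired lanes will show whether yours is affected.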